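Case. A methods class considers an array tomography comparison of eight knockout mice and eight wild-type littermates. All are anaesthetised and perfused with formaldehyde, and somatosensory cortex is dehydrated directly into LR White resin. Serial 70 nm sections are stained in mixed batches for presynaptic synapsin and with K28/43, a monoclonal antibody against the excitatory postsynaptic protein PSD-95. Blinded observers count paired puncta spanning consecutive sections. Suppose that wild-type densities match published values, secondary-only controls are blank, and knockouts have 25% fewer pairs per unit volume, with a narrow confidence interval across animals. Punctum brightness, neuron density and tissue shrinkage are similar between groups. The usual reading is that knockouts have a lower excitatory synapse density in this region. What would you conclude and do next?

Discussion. I have a quarter fewer pairs, and I want to know whether anything besides fewer synapses could plausibly produce that. Mixed batches and blinding make staining or observer bias unlikely. Similar shrinkage and neuron density argue against the same synapses being spread through more tissue. The interval is across animals, so the precision is not an artefact of counting thousands of puncta.

Could the antibody be failing to reach its target? I know PSD-95 can be masked in thick, aldehyde-fixed tissue, but these are 70 nm acrylic sections without osmium, a preparation in which K28/43 is known to work well. The normal wild-type density agrees. A general loss of accessibility or protein in knockouts should also dim the remaining puncta, and they are not dimmer.

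The consecutive-section rule deserves thought, because smaller synapses are more likely to fail it. But a general reduction in size sufficient to hide a quarter of them would probably alter brightness too. Measuring only detected puncta weakens that argument somewhat, though I see no positive sign of such a shift.

What remains is a subset of synapses losing detectable PSD-95 while the others stay normal. That is biologically possible, since immature excitatory synapses can rely on related scaffolds, and the brightness of surviving puncta would not reveal it. It also makes a different prediction from outright loss, because the presynaptic terminals should still be there. Most cortical synapses are excitatory, so losing a quarter of them should lower total synapsin puncta by roughly a fifth, whereas losing only the postsynaptic label should leave that total steady and increase the unpaired fraction.

Those numbers are already in the images. I would conclude, with fairly high confidence, that the knockouts have a lower excitatory synapse density in this region, and tabulate each channel separately while writing it up. If both fall as expected, the usual reading stands without a new experiment. If either holds steady, I would narrow the claim to fewer synapses carrying both markers.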